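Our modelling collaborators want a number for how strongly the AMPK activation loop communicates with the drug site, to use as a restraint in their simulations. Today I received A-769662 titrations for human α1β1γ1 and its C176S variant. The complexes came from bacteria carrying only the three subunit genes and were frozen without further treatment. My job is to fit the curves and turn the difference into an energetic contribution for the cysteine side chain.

Before fitting, I have to ask whether the side chain is the only difference between these samples. It probably is not. Bacterial wild-type typically carries self-added phosphate on a little over half of its β1-Ser108, even without Thr172 phosphorylation. C176S loses that modification while remaining an activatable enzyme. Since pSer108 steadies the drug pocket, my calculation would credit one sulfur atom with the effect of a phosphate on another subunit. The wild-type curve would also describe a mixture of two species.

So I need new curves from matched material. I could dephosphorylate both complexes, but the responses to drug alone would then be weak. I will instead give both CaMKK2 and MgATP, sample until pThr172 and pSer108 stop rising, and confirm similar occupancies by mass spectrometry. Blots alone could mislead, because the substitution lies two residues from Thr172 and might alter antibody binding.

I will submit untreated aliquots too, since this behaviour is thinly documented and occupancy may depend on culture conditions. The modellers will get only the difference that survives matching, with the phosphorylation state specified.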